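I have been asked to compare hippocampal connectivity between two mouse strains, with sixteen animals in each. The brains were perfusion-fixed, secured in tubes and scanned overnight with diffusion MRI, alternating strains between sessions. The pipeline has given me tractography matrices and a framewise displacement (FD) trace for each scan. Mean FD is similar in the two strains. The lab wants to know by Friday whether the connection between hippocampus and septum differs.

Do I need more than those means before moving on? With living subjects in an fMRI session, I would. One subject jitters constantly while another lies still and occasionally jerks, and both can end up with the same average. If such habits differ between groups, they can distort a connectivity comparison. I would then describe each trace's spikiness, spectrum and persistence, and adjust for several principal components of those features.

These brains, however, were fixed and secured in tubes. They cannot breathe or fidget, so neither strain brings a style of movement to the scanner. The FD values mostly reflect scanner drift, vibration and registration noise, and the alternating schedule spreads those conditions across both strains. Breaking the traces into components would serve no purpose.

The ordinary analysis will do. I will inspect the images for bubbles and tissue damage, confirm that drift and eddy current corrections ran, and extract the hippocampus-to-septum connection strength for each brain. Then I will compare strains with Welch's t-test and report the difference with its confidence interval.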